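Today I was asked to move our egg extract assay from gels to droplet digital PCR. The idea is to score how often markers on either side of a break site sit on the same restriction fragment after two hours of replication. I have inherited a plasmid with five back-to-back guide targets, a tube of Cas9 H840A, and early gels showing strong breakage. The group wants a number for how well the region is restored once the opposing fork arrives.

I need to settle the substrate first. Stacked nickase targets can prevent completion, possibly because Cas9 stays bound, and droplets would faithfully report that false negative. I will cut back to one target, accept weaker collapse, and run about six replicates alongside nuclease-dead controls. I still need early gels, because linear and circular monomers give the collapsed fraction, f = 2L/(L + C). Only control-normalized linkage above 1 − f/2, allowing for unreplicated plasmid, indicates repair. If that proves too noisy, I will use purified, enzyme-free tandem nicks protected from ligation by flanking Tet repressor.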